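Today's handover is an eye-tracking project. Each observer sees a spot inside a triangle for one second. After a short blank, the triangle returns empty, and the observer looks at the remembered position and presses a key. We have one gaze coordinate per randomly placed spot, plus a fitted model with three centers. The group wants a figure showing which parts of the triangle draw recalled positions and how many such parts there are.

Recording gaze doesn't change what that model can tell me. Three was an input. Neighboring regions could have merged, and a ridge along a side would have become a point. Pinning the centers to the vertices would preserve the same assumption.

I want the full distribution, with the faint biases amplified through repetition. Each gaze response will become the spot shown to another observer, in about 500 randomly seeded chains of roughly 20 steps. I'll shift the triangle before each response and add steps if the distribution is still moving. Then I'll smooth the endpoints with a Gaussian about 0.025 of image size wide, looking for regions of unequal strength along the sides and near the tips.

Tracker error and eye-movement biases could accumulate too. I can't assume they are negligible, so I'll run control chains with the spot visible during the response.

The figure will show the density. I'll count only peaks found in both halves of the chains at several smoothing widths, and state the exposure, since brief glimpses can simplify the map.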